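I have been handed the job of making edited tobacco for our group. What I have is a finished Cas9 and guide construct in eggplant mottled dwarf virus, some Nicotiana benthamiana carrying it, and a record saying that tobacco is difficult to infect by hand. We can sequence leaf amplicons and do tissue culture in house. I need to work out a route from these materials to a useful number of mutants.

The usual move would be to graft tobacco on top of N. benthamiana, since growing shoots import phloem contents. The flaw is that this arrangement delivers only about a third of the editing that tobacco gets as the rootstock. Rootstocks probably become more widely infected, though that explanation is unproven.

So I will put tobacco at the bottom, keeping some leaves and buds, and insert an N. benthamiana wedge. Under insect-proof containment, I will allow seven days of healing before rubbing infected sap onto two scion leaves. About five weeks later, I should be able to sequence young, symptomatic tobacco side-shoot leaves and culture the best ones.

I also must not promise as many mutants as those reads suggest. Infected cells appear to regenerate badly, so my shoot count will be the plants wanted divided by half the leaf editing frequency, plus spares. Both rules of thumb have little data behind them. A few reversed grafts and early genotyping of shoots will tell me whether they hold here.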